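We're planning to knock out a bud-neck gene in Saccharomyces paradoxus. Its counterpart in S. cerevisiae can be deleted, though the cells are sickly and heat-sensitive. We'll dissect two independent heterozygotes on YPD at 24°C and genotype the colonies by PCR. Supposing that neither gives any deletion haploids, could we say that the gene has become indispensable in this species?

Both of your replicates would face the same environment, so their agreement says little about life outside it. A strain near its limits may withstand a temperature on one diet and fail on another, which lets a conditional defect pass for outright lethality.

You would have shown only that the spores fail on YPD at 24°C. If that medium is responsible, you would be announcing an evolutionary change in essentiality for a gene that both species can do without.

I can't tell you that this will happen, but it does have a close precedent. In S. cerevisiae W303, hof1Δ spores die on YPD at 25°C, yet most grow on complete synthetic glucose plates, which is where they should be dissected and kept. The cause is unknown, and the finding may not extend to your gene.

To find out, spread tetrads from one sporulation across YPD and fully supplemented, nonselective synthetic plates, at 24°C and at about 20°C. Wait a week or longer for tiny colonies, and compare mutant-to-wild-type ratios. Consistent recovery under any condition would rule out indispensability. If synthetic plates give the best ratio, keep the segregants on them for all further work.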